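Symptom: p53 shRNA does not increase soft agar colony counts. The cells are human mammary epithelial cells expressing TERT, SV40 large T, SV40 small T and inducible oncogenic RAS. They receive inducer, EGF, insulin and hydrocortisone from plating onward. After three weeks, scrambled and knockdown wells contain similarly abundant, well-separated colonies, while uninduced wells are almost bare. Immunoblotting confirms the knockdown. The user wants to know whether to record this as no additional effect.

Matching counts arise when both lines are equally free of the restraint being tested. Sometimes the medium is responsible. In mammary cells with TERT, small T, RAS and working p53, uninterrupted EGF, insulin and hydrocortisone can let controls grow as well as knockdowns. That case calls for leaving out all three during the first three days in agar, with RAS on, and then restoring them.

These cells, however, also express large T, which binds and inactivates p53. The scrambled control already lacks normal p53 signaling, so the supplements have no p53 restraint to conceal. Withdrawal is unlikely to help, and the straightforward reading stands.

Keep the usual medium. Count colonies using one size threshold, divide by the number of cells seeded, and compare the lines across independent experiments. Report that knockdown produced no detectable increase in a background containing large T. This conclusion applies only to that background. Asking whether functional p53 restrains colony formation would require cells without large T.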